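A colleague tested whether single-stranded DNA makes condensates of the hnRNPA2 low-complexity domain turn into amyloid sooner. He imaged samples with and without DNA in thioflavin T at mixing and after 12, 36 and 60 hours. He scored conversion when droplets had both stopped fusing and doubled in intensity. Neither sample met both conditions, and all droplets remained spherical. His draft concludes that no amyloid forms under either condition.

The conclusion does not follow, because the intensity requirement can reject a sample that has converted. Newly formed droplets already stain with thioflavin T, and fibrils can accumulate without making them visibly brighter or less round. Adding a fusion criterion cannot repair this while brightening remains compulsory.

He should drop that requirement and repeat both conditions in a plate reader, recording total fluorescence every 15 minutes from mixing. The wells should be sealed and share the same temperature and agitation. Each condition needs its own dye blank subtracted, since DNA can enhance the fluorescence.

For curves rising clearly above drift, he should find when the signal is midway between its fresh-condensate value and its plateau. Comparing these half-times across independent preparations answers the DNA question. Conversion should be claimed only if negative-stain electron microscopy also reveals unbranched fibrils that fresh samples lack. Seeded wells should rise earlier.

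Constant droplet brightness is not established as a general rule, so he should check his images against the curves. For now, they show only that the droplets kept their appearance.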